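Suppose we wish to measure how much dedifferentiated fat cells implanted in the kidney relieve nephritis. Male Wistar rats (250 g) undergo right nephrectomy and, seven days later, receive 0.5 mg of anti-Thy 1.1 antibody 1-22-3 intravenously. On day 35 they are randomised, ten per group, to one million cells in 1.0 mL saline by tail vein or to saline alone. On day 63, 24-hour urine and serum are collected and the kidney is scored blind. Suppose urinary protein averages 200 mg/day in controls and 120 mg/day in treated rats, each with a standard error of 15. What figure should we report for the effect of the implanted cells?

We have no figure to report for cells implanted in the kidney. What we can report is that intravenous cells lowered urinary protein by 80 mg/day, or 40%, compared with saline. The standard error of that difference is about 21 mg/day, giving a 95% confidence interval of roughly 35 to 125 mg/day. With randomised groups, this is good evidence that the injection reduced proteinuria.

Could the injection stand in for implantation? It could if a substantial share of the cells settled in the kidney and acted there. But blood from the tail vein passes through the lungs first, and cultured cells of this kind, roughly 15 to 25 μm across, are much wider than pulmonary capillaries. Most will lodge there on the first pass and be cleared within days. The few that get through are shared among all the organs, so very few are likely to settle in the kidney, even an inflamed one.

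The rats can still improve, because cells trapped in the lungs can release anti-inflammatory factors and alter circulating immune cells. The whole 80 mg/day could therefore arise without any cells engrafting in the kidney. Nor is it a lower limit for the effect of implantation, since cells placed in the kidney might do more, less or nothing. Serum measurements and blind histology can strengthen the evidence of benefit, but cannot show where the cells acted.

To measure the intended effect, we should deliver the cells through the renal artery or under the kidney capsule, with controls given saline by the same procedure. Labelling the cells and examining kidney and lung, both soon after delivery and on day 63, would show where they stayed. The present result should be described as a 40% reduction in proteinuria after systemic administration.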